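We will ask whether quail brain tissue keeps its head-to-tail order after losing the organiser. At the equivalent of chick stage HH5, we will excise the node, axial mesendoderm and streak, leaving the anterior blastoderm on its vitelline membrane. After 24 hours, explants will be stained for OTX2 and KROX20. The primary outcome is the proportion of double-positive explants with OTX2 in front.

**Preparation required for analysis.** An open excision slot in a loosely confined explant lets the neural halves fold separately, collide and protrude backwards. OTX2 can then land behind KROX20 through movement alone, corrupting our primary outcome.

We will therefore clear yolk and saline, push the cut edges together with an eyelash knife, and burn a close barrier of spots in the membrane around the whole explant, using a soldering iron at about 250°C. We will confirm contact and record orientation before incubation. Support for this comes from chick examples without measured inversion rates, so quail pilots will establish a burn distance that maintains closure without scorching.

**Scoring.** Order will be read against the recorded axis. We will report reopened slots and investigate reversals by time-lapse imaging. All explants will be co-stained for CHORDIN, with positives analysed separately for residual or regenerated node.

**Comparisons and interpretation.** Controls will be tightly confined intact embryos and stage-matched explants retaining the node. Normal order in CHORDIN-negative explants will show only that coarse patterning can proceed without the node after excision.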